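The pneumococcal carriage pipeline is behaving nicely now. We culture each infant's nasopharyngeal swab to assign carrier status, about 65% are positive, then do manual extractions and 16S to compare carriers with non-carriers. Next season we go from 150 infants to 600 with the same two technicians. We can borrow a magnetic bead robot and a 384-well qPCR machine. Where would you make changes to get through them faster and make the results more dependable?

I'd replace routine culture with qPCR, so one robotic extraction supplies both carrier status and 16S.

1. Extract in 96-well plates with bead beating, randomising samples and including three or four blanks and a mock per plate, since these swabs are low biomass.
2. Run lytA and piaB in duplicate on 384-well plates, with standards and an inhibition control. Two targets limit false positives from related streptococci.
3. Add total 16S qPCR to flag samples near blank levels.
4. Validate first on about 50 stored swabs against culture and manual extraction, then fix your cutoffs. Expect some extra low-density carriers, which matters when comparing seasons.
5. Bank STGG aliquots at minus 80°C, culturing only when targets disagree or you need isolates.

Also compare communities with the pneumococcal ASV removed, since it partly defines your groups.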